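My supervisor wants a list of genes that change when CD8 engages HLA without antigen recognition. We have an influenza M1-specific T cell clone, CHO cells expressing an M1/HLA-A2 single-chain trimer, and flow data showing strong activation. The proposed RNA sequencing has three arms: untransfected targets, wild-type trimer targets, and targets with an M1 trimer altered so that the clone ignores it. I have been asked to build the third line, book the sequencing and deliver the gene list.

The whole list depends on that third line being silent. If it stimulates even weakly, I will label ordinary TCR response genes as CD8 genes, and more replicates will only make me more confident in the mistake.

That rules out simply borrowing K66A. Although it is a well-known hotspot mutation, its effect varies with peptide and receptor, and it can leave enough recognition to trigger T cells. It can lower expression of a tethered-peptide trimer too, which would change the dose of CD8 ligand.

I will build V152E into the M1 trimer, using mature heavy-chain numbering. It is the strongest starting candidate because it can silence unrelated receptors while sparing surface display and CD8 function. The evidence is narrow, so I will add a few alternative helix mutants, also carrying M1, and delay the booking until one passes.

The first test is a coculture of about three hours with transient transfectants. I need CD107a, IFN-γ and TNF all down at the level seen with untransfected CHO cells. I then need the same outcome from stable clones with high HLA-A2 matched to wild type. Should I use a TCR-like antibody to check display, an equally bright irrelevant-peptide trimer will reveal cross-reaction.

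After that, I will place the mutation in a nonstimulatory trimer and check that it boosts the response to a small amount of coexpressed wild-type agonist. Otherwise, an empty gene list might just mean that I broke CD8 binding. For that reason, D227K/T228A cannot serve as my third arm either.

Only then will I sequence T cells sorted from replicate cocultures, comparing the agonist-free mutant arm with the untransfected arm. If the hits resemble a faint copy of the wild-type response, I will suspect residual recognition. My checks cannot exclude weak TCR binding, or a change in peptide conformation near residue 152.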